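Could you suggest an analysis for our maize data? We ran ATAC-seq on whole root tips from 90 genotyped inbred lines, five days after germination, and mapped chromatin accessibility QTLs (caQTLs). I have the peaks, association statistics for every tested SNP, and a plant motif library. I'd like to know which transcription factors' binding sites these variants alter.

Root tips mix cell types, so a pooled test can bury an endodermis-specific factor under unrelated caQTLs and nonfunctional motif matches.

Find single-cell ATAC data from root tips of that age, from any line, and define each cell type's accessible regions. Within each set, compare caQTLs with tested, non-associated SNPs from that same set. Controls from elsewhere would make the cell type's ordinary motif content look like genetic effects. Score both alleles, run Fisher's exact test on altered versus unaltered counts, and correct across all motifs and sets. Keep the pooled test for broadly acting factors.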